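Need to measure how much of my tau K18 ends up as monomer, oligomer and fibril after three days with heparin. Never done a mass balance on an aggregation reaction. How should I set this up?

I'd pellet the fibrils, separate the supernatant by size exclusion chromatography (SEC), and compare everything with the starting material. Measure the pellet directly, since calculating it by difference counts protein stuck to the tube as fibril.

1. Set up three 500 µL reactions in low-binding tubes, plus a control without heparin. Typical conditions are 50 µM K18, 12.5 µM heparin and 1 mM DTT, replenished daily, at 37 °C. Freeze a time-zero aliquot.

2. After three days, resuspend thoroughly and save 50 µL as the total. Spin 400 µL at 100,000 g for an hour at 20 °C, marking where the pellet should form because it may be invisible.

3. Remove the supernatant, rinse the pellet gently and keep the rinse. Dissolve the pellet in 400 µL of reducing SDS sample buffer at 95 °C.

4. Promptly inject a known volume of supernatant onto a Superdex 75 or 200 in PBS. Integrate the monomer and earlier oligomer peaks at 214 nm against monomer standards, as K18 has just one tyrosine and no tryptophan. The disordered monomer elutes early for 14 kDa, and heparin binding can shift it further, so also run a freshly mixed sample.

5. Run equivalent amounts of time zero, total, supernatant, rinse and pellet on a 15% Coomassie gel alongside 0.25 to 4 µg K18 standards. Avoid standard BCA because DTT interferes.

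6. Convert each result to mass, correcting for sampling, and report monomer, oligomer, fibril and unrecovered protein as percentages of input.

I'd accept 85 to 115% recovery. If it's low, wash the reaction tube with hot SDS buffer and check the gel wells for undissolved material. Expect only a few percent oligomer, possibly underestimated through dissociation on the column, and confirm once by TEM that the pellet is fibrillar.

Without SEC, a 100 kDa spin filter gives a rough split, provided fresh monomer passes through. Rehearse either method with monomer first to find your losses.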